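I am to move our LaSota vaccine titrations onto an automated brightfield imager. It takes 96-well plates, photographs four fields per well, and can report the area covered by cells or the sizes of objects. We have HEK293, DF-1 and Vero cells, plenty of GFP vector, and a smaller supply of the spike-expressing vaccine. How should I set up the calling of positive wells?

The machine will register something only once it forms a large enough pattern. That adds a condition, and real positives that stay scattered will fall below it. The copper pump ATP7A is like this under antibody staining: it is visible when packed into the Golgi compartment, but the same amount spread through the cell can look like none.

My equivalent of packing is the formation of clumps or holes. A few rounded cells would barely alter coverage, so I suspect the imager would call those wells negative and understate potency. Tuning it on the plentiful GFP stock could conceal this, because a reporter can read well on cells that hardly display the vaccine.

By eye, the vaccine may give only isolated rounding on HEK293, and LaSota may give nothing on DF-1. I'll therefore start with adherent Vero in serum-free VP-SFM, with 1 µg/mL TPCK-trypsin in infected and mock wells. I'll set thresholds for aggregates and disruption using the vaccine, whose aggregates may be smaller than the reporter's. The imager is untested, so on days 4 and 7 I'll compare its calls with mine on triplicate plates, especially at the last positive dilutions.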